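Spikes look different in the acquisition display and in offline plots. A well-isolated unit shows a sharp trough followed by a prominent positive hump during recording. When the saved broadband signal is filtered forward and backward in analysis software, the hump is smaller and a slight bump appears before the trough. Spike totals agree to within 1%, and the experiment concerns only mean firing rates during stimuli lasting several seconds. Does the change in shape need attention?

No, the difference is expected and will not affect your firing rates. The acquisition display uses a causal filter, which delays different frequencies by different amounts and tends to exaggerate the positive hump after the trough. Filtering forward and backward cancels that phase distortion but spreads the filter's response to both sides of the spike. The hump therefore shrinks, and a small bump appears before the trough.

Totals agreeing to within 1% are what you would expect when a few borderline events fall on different sides of the threshold. Any timing shift is a fraction of a millisecond, which is negligible over stimuli lasting seconds.

Carry on with the offline version, keep the settings the same across sessions, and report the filter type, order and cutoffs in your methods. If you sort with templates, build them from the offline waveforms, since the online ones will fit less well.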